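A blank enzyme test on concentrated diatom medium seems to say that the algae secrete no sulfated mannan, a sugar polymer. Yet it can appear once the medium is purified by chromatography. Other polymers, concentrated alongside it, possibly block the test's enzymes.

Likewise, stripping most sodium from plasma can strengthen the mass spectrometer's signal for certain sodium-bound amino acids, probably because excess sodium hinders their ionisation. In each case, a weak signal can reflect the target's surroundings.

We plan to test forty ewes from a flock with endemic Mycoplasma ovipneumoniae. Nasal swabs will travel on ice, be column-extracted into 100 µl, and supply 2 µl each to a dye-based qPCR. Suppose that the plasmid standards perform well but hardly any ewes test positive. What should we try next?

Clean standards cannot vouch for complex samples, whose other ingredients may stall detection. Here swab material takes the place of the polymers or sodium, so infected ewes may read negative, and adding more extract could make matters worse. Unlike the mannan, this target can often be uncovered without further purification: tenfold dilution of nasal extracts can multiply the positives severalfold.

1. Rerun every extract neat and at 1:10, including all negatives.
2. Accept amplification with the correct melt peak in either well.
3. Subtract the neat quantification cycle from the diluted one. Values clearly below 3.3, or dilution-only positives, indicate inhibition.
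4. Resample from the nasopharynx, which gives more target and less inhibition, because even diluted nasal extracts can miss most carriers.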